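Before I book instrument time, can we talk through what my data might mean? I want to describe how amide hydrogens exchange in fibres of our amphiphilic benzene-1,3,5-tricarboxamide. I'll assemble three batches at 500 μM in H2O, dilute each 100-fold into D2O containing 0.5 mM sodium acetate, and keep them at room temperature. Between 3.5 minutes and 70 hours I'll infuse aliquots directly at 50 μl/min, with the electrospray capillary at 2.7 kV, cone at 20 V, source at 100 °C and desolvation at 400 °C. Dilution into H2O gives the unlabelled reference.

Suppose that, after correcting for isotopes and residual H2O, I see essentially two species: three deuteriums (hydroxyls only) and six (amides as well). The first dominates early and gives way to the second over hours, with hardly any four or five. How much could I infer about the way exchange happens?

You could infer that exchange is correlated: a molecule's three amides exchange essentially together, during one episode of exposure to water. This is EX1-like behaviour, and the hours-long conversion measures how quickly molecules first become exposed.

The hydroxyls sit at the hydrated surface and exchange before your first measurement, while the amides are hydrogen-bonded within a hydrophobic core. If those amides exchanged independently at similar rates, then halfway through you would see three, four, five and six deuteriums in roughly a 1:3:3:1 ratio. The near absence of four and five means that, once protection is lost, chemical exchange finishes before it is regained.

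Exchange in the electrospray source is a poor explanation for this pattern. Every aliquot experiences the same brief spray, so it would not produce a conversion that follows incubation time. Retention of all three very labile hydroxyl deuteriums also indicates little back-exchange.

The natural physical picture is that a monomer leaves the fibre, exchanges fully in solution and rejoins. However, a sufficiently long-lived opening at a defect or fibre end would give the same masses, so these spectra cannot tell you where exposure occurs.

Plot the fraction with three deuteriums against time for each batch. A single exponential would be consistent with one kinetic population, whereas several phases or a persistent remainder would suggest regions with different mobility. Those rates would describe your fibres at the final concentration of 5 μM.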